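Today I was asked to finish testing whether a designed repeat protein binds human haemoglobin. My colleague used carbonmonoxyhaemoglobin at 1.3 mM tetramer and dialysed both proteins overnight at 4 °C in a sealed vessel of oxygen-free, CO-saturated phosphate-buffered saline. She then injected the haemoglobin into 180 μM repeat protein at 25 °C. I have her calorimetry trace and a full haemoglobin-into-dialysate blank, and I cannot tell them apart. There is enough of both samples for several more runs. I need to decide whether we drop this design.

I will rerun the same samples at another temperature, because the binding enthalpy could be close to zero at 25 °C.

I would have distrusted the samples if this were millimolar oxyhaemoglobin dialysed overnight without reductant. That can erase binding, probably because autoxidation generates superoxide and peroxide that damage the proteins. Here, though, the haem carried carbon monoxide and the buffer held no oxygen, so that chemistry had nothing to start from. I have no reason to remake the proteins or add β-mercaptoethanol.

I will keep her concentrations and make 2 μL injections at 15 °C, then at 35 °C. Each run needs its own full haemoglobin-into-dialysate blank, since the heat of tetramer dissociation also varies with temperature. If subtraction reveals a curve, I will fit it.

Otherwise I will do a pull-down with a beads-only control, as a weak interaction might give too little heat to rise above the background. If that is negative too, I will report no detectable binding under these conditions and recommend dropping the design.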